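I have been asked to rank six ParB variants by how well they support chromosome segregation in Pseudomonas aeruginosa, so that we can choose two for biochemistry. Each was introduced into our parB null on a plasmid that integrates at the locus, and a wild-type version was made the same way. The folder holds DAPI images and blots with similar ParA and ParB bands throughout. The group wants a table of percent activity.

My table needs a control that defines full activity, and I cannot assume the wild-type integrant does. In this organism, an integrant can look normal for both proteins and still missegregate chromosomes and move poorly. Subtle differences in dosage or timing may be responsible, although the cause is unknown. A harmless substitution could therefore look damaging.

I will first restore the native wild-type locus. That means selecting a second crossover, rebuilding with sacB if necessary, and confirming by PCR and sequencing that the vector, duplication and null allele are gone. If that strain recovers, I will place each variant at the native locus as the only copy.

Next I will image everything in one medium and growth phase, since both affect anucleate frequency. About 1,000 cells will reveal a null-like defect, but I want at least 5,000 before calling any variant normal. I will also blot for ParA, which can disappear along with ParB.

The warning about integrants rests on one allele in one background, so I will score ours against the parent. The ranking will come from the clean replacements.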